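In HEK293T cells overexpressing tagged p53, the culture's glucose level decides whether an H2O2 bolus produces disulfide-linked p53 complexes on a non-reducing western blot. Standard high-glucose DMEM (4.5 g/L) gives no clear complexes, whereas low-glucose culture gives about as much as the thiol oxidant diamide. Using only the standard medium could lead you to conclude that p53 never forms these complexes with peroxide.

In high glucose, raising the dose, treating for longer or exposing the cells in PBS does not bring out the signal. Scavenging by the medium is not the cause. One possible explanation is that glucose supplies NADPH, letting the thioredoxin and glutathione systems remove disulfides as they form. Alternatively, low glucose may stress cells and promote oxidation that would otherwise not occur.

High glucose is still fine for inducing p53 complexes with diamide, and for detecting peroxide-induced disulfides in 2-Cys peroxiredoxins, FOXO3 and FOXO4. It is also the right medium for asking whether complexes accumulate in an experiment that itself uses high glucose.

Include diamide as a positive control and sample at about 15 minutes, when its p53 complexes peak. They largely resolve within an hour. One way to prepare samples is to block thiols with 100 mM N-ethylmaleimide in PBS for five minutes at 37 °C, lyse with 100 mM iodoacetamide and immunoprecipitate the target. Run each sample with and without reductant, looking for high-mass bands that disappear on reduction.

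The glucose effect is not established for endogenous p53, other targets or other cell lines, so compare media before calling a target insensitive to peroxide. Split one culture into high and low glucose, and give each no treatment, H2O2 or diamide for about 15 minutes. If peroxide induces bands in both media, keep your usual one. If it does so only in low glucose, use that and report both results. Bands that are equally strong in untreated cells are not induced by the added peroxide. If only diamide works, try generating peroxide continuously with glucose oxidase, which gives p53 complexes, though less than diamide.

For overexpressed p53 in HEK293T cells, expect the glucose dependence and plan for it. Low-glucose DMEM normally contains 1 g/L. The adaptation time needed is not established, so try overnight and several days in your first run. Culture the cells in low glucose before adding H2O2, keep an untreated control in the same medium, and report the glucose concentration with your result.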